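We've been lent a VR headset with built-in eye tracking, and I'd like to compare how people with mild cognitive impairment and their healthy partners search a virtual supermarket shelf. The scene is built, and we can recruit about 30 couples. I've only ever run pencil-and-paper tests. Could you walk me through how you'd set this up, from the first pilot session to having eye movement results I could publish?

I'd run one seated search task, analysed within couples.

1. Confirm the headset exports timestamped gaze, head position and the product being viewed.

2. Get ethics approval covering capacity to consent, and screen everyone's cognition and vision.

3. Pilot on colleagues, then three couples, checking nausea, glasses and accuracy. Make products at least 5 degrees wide.

4. Preregister exclusions and time to first target fixation as primary, with revisits secondary. Thirty couples detects moderate effects.

5. Calibrate, give five practice trials, then run about 40 from a central starting point, rechecking accuracy every ten.

6. Detect fixations with software that allows for head movement, checking against replays.

7. Compare personal medians with paired t-tests, or use mixed models to adjust for age and sex. Report accuracy, data loss and failed searches by group. If loss differs, also report a model adjusting for each person's percentage of invalid samples, since tracking gaps may mimic group differences, particularly in saccade measures.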